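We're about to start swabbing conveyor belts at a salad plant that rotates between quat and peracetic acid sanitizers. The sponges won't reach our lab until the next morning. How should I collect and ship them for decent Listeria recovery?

Use sponges premoistened with about 10 mL of Dey-Engley or HiCap neutralizing broth, which cover both sanitizers at normal residual levels. Overnight shipping is fine if they stay cold and unfrozen.

1. Sample at least three to four hours into production, when Listeria has worked out of its niches. Add pre-operation samples if you're checking cleaning, and avoid freshly sanitized surfaces.
2. With fresh gloves, scrub about 30 by 30 cm firmly, ten strokes one way, then flip the sponge and make ten crosswise.
3. Use separate sponges for seams, rollers, scrapers and undersides, working from cleanest to dirtiest.
4. Bag each separately and record the site, time and sanitizer. Include an unused sponge as a blank.
5. Chill immediately and ship at 1 to 8 °C with a logger, keeping cardboard between the sponges and frozen gel packs.
6. Aim to start enrichment within 24 hours, and by 48 at the latest. Add broth directly to the bag, typically 90 mL of half Fraser for about 25 hours at 30 °C, then continue your method.

Where belts are sprayed continuously, sample just upstream of the spray bar so you don't overwhelm the neutralizer. Agree on product holds with the plant beforehand, since a food-contact positive can implicate that lot.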